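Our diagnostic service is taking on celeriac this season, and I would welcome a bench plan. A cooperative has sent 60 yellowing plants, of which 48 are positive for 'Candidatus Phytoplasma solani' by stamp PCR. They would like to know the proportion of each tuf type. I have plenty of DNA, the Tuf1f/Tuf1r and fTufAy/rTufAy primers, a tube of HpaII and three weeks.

Send every extract that gives a poor or absent 940 bp band in your nested assay through a second PCR system: fusAF1/tufBR1 on the original DNA, then fusAF2/tufBR1 as a semi-nested round. Order those three primers today. With beets, your current primers can leave nearly half the infections untyped, and this fallback can close most of the gap. Those proportions may not carry over to celeriac, so use your first dozen extracts to see how both systems perform.

Add TaiI to the same order, because HpaII by itself would put any tuf-d plants into your tuf-b total.

In the first week, establish annealing temperatures with a gradient on a known positive and finish the amplifications. In the second, digest each product in two reactions, one with HpaII at 37°C and one with TaiI at 65°C. Use 8% polyacrylamide and prepare tuf-a, tuf-b and tuf-d references with both systems, as their products differ in size. In the third, sequence representatives of each pattern. Give the cooperative the proportions, the number typed by each system and the number still unresolved.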